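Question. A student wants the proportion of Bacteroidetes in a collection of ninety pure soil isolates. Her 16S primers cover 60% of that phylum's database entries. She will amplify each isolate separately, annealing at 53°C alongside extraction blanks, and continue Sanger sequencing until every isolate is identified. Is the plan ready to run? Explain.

Model answer. Reagent contamination is the obvious concern, but the blanks provide for it. The plan also resembles a risky design, in which proportions are inferred after diverse sequences have been copied. When templates share a reaction, each one's final share depends on how well it copies relative to the rest. In whole-soil DNA, even a phylum with poor predicted coverage can be overrepresented, so read shares need checking in both directions against group-specific qPCR.

That distortion requires a mixed pool whose products are counted. Here each tube holds one organism, which counts once whether its product is faint or strong. A failed reaction is visible, and the isolate stays on the list until identified. The proportion in the collection is therefore independent of relative amplification, and she should proceed as planned.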